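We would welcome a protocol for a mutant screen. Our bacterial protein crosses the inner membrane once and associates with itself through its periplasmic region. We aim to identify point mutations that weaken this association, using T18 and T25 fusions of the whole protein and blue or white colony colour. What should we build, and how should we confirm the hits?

Choose the format by experiment first. Whole-protein fusions preserve topology, yet for E. coli MreC they remain strongly positive with some mutants whose domains alone give little or no signal. You need to learn whether that extends to your protein.

1. **Check suitability.** Retain the anchor if the helix drives association, if folding requires periplasmic disulfides or cofactors, or if you later test binding to an anchored partner's periplasmic region.

2. **Build a pilot set.** Make wild type and several probable interface mutants as whole proteins and as domains lacking both anchor and signal peptide. For MreC, that means residues 33–367. Mutate the T18 and T25 copies alike.

3. **Spot both sets.** Grow BTH101 co-transformants overnight at 30°C on selective LB with 40 µg/mL X-gal and 100 µM IPTG, including empty vectors.

4. **Choose the format.** If wild type is blue in both and some mutants turn white only as domains, use domains for the screen. That pattern shows a disagreement without explaining it. If the losses match, use whole proteins. If nothing turns white, try additional mutants. If the wild-type domain is white, move to full-length crosslinking.

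5. **Immunoblot the negatives.** This identifies degraded fusions. A misfolded domain can still give a normal band, so the rest remain candidates.

6. **Prepare for crosslinking.** Put a single interface cysteine into a cysteine-free, full-length version, as L108C is used in MreC. Add each mutation and verify that its phenotype persists, since many MreC mutants lose theirs at this stage.

7. **Crosslink in cells.** Apply 200 µM bismaleimidoethane for 15 minutes on ice, then stop with 28 mM β-mercaptoethanol. Measure the share of protein running as dimer against the parent carrying only the cysteine.

Read a reduced share as dissociation or altered shape, and give those mutants priority in your follow-up work.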